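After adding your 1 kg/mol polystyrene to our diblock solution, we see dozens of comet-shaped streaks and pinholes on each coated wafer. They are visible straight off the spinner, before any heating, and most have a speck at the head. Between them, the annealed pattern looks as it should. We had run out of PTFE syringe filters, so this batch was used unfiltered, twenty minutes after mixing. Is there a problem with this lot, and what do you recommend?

The likeliest cause is particles in the unfiltered solution, and nothing so far points to a faulty lot. A speck obstructs the liquid as it spreads, leaving a comet or pinhole. Their appearance before heating, with a normal annealed pattern between them, suggests that the blend itself is behaving properly.

The specks are probably dust from the vial, pipette or solids, which your filter would usually catch. Undissolved polymer comes next: 1 kg/mol polystyrene dissolves readily, but twenty minutes may be too short for a lump with little stirring, or for freshly added diblock. Dirty wafers are less likely if your cleaning has not changed.

Stir or roll the solution, tightly capped, for several hours or overnight. Then pass it through a 0.2 µm PTFE filter into a vial rinsed with filtered solvent, using a glass or rubber-free syringe and discarding the first few drops. Both dissolved polymers pass through, so you can use your existing batch. Blow each wafer off with nitrogen just before coating, and avoid dispensing bubbles, which can leave pinholes without a speck.

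If you must coat before filters arrive, centrifuge in solvent-compatible tubes at about 10,000 g for 10 to 15 minutes and draw from the top. Standing overnight helps too, though less. Only substitute another filter if both membrane and housing tolerate your solvent.

To confirm the cause, spin test chips with solvent alone, the original diblock solution, and the fully dissolved blend before and after filtering, then compare them under a microscope, ideally in dark field. Specks with solvent alone implicate the solvent, wafers or handling. Improvement from waiting indicates incomplete dissolution, while improvement only after filtering indicates insoluble particles.

If the filtered blend still gives comets or turns hazy while the diblock alone coats cleanly, send us the lot number, solvent, concentration and an image so we can investigate. The clear areas of your existing wafers should still be fine for checking morphology and pitch.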